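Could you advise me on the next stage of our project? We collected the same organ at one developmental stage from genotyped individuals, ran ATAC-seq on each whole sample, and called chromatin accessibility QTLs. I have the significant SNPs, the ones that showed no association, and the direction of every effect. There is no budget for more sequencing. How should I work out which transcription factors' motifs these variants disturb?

Assuming your organ contains several cell types, I would test each one's open regions separately. The tempting approach is to compare all your QTLs with controls from all peaks. That favors factors active everywhere, since one used by a single lineage has its few relevant variants outnumbered by irrelevant ones.

You need no new sequencing if a single-cell ATAC atlas exists for this organ and stage. It can come from unrelated individuals, because your bulk data provide all the genetics.

Turn the atlas into one region list per cell type or state. Where cells differentiate continuously, use topic modeling and cut each topic at a region probability that retains sites open in the expected cells. Throw out batch topics, and give universally open sites their own lists.

Now, for each list, take the QTLs that fall within it and the tested, non-associated SNPs that also fall within it. **Filter both groups.** Each lineage's regulatory DNA is already rich in its own motifs, so filtering only the QTLs produces enrichment even without a genetic effect.

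For every SNP and motif, compute delta = score(more accessible allele) − score(less accessible allele). Begin with |delta| > 2 as your definition of disruption, and repeat a little above and below, as the scale depends on your scorer. Build a two-by-two table of QTL or control by disrupted or intact, and run Fisher's exact test. Correct for all motifs across all lists together, and report near-identical motifs as one family. Look at the counts before discarding rare motifs, since worthwhile ones may have only a few dozen QTLs. Add up delta across each list's QTLs to see whether a motif goes with opening (positive) or closing (negative).

Run the all-peaks test as well to catch general factors. Support for the split analysis is still limited, and comparing it with a covariate-matched all-peaks run will show what it adds for you. It cannot reveal QTLs your bulk mapping missed.

Finally, check that the QTLs disrupting each hit sit in regions preferentially open where the candidate factor is expressed, then seek binding or perturbation evidence.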